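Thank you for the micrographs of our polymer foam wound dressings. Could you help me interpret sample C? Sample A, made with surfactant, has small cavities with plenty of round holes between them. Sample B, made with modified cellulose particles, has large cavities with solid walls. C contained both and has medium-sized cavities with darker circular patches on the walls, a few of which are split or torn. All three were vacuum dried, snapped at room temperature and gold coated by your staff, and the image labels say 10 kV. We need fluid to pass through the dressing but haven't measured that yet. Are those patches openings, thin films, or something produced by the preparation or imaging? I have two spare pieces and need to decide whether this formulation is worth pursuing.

Those patches are most likely thin polymer films where neighbouring droplets pressed together. Surfactant thins these films until they open, as in A, while particles resist rupture, as in B. C appears to be in between and mostly closed. The tears could have formed during curing, drying, snapping or imaging, so they don't establish that fluid will pass.

I would use your spares as follows:

1. Test flow through the first, ideally without vacuum drying. Seal its edges in a holder, apply about 10 cm of saline head and weigh what passes in 10 minutes, comparing with equally thick A and B if available. If nothing passes, prewet with ethanol, if the polymer tolerates it, rinse and repeat. Flow only after prewetting suggests poor wetting, while none suggests closed pores.
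2. Have the second fractured under liquid nitrogen, lightly coated and imaged at 2 to 3 kV. Intact patches would implicate the earlier snapping or imaging, and splits that grow during viewing indicate beam damage. True openings reveal the cavity behind when tilted.

Pursue C if its flow meets your needs. Otherwise it merits one more round with more surfactant or less cellulose, since those films may be close to opening. If you currently add a little surfactant to a finished water-in-monomer emulsion, also try adding it, diluted in monomer, just before the last water portion, so it can reach fresh interface. This doesn't help in every system, so compare flow at the same dose. A is your best fallback.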